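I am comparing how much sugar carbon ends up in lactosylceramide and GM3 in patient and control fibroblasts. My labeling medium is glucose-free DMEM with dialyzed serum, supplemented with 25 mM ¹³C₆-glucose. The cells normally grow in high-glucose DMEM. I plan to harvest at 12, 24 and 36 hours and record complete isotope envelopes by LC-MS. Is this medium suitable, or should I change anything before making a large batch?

Go ahead with that medium. A glucose-free base is a concern when fibroblasts receive labeled galactose in place of glucose. Glycosphingolipid labeling then reportedly falls, probably because the cells are short of usable fuel and building blocks. Your tracer is glucose itself, at the usual 25 mM, so they face no such shortage. Adding unlabeled glucose would simply dilute your label. Rinse the cells, switch them into the labeling medium, and compare the lines at matched times after correcting the envelopes for natural isotope abundance.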